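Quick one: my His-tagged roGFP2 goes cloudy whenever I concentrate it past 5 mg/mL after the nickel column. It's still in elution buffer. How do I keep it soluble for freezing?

Get it out of the elution buffer before concentrating. High imidazole and leached nickel, which can bridge His tags, are the likeliest culprits, and roGFP2 is normally soluble well past 5 mg/mL.

Add 1 to 2 mM EDTA to the eluate, then desalt or dialyze into 20 mM HEPES or Tris, pH 7.5 to 8, with 150 to 300 mM NaCl and 10% glycerol. Include 1 mM TCEP or DTT, since the surface cysteines can link molecules together, but add DTT only once the nickel is gone or it can turn brown. Concentrate in short spins at 4 °C, mixing between them so protein doesn't pile up at the membrane.

If it still clouds, spin some down. A white pellet under a green supernatant suggests contaminants or misfolded protein, so keep the supernatant. A green pellet means the sensor itself is coming out, in which case try 500 mM NaCl or a size exclusion step. You can also just stop at 2 to 3 mg/mL, which is roughly 70 to 100 µM and plenty for assays at 1 µM.

Spin for 10 minutes at top speed, snap freeze small aliquots and store them at -80 °C. Desalt after thawing for redox work, because leftover reductant will skew your readings.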